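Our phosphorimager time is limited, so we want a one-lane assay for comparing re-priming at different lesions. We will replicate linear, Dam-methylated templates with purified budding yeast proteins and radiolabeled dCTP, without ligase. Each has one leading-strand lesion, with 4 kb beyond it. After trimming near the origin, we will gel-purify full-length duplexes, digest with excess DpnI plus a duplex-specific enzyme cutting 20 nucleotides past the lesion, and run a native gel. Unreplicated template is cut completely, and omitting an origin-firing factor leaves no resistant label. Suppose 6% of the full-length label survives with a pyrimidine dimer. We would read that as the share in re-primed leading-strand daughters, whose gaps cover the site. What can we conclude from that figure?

Let's see where the label goes. Each fork makes two daughters, and dCTP labels both. Your controls show that unreplicated template is cut and that survival needs origin firing, but they don't tell us which daughter survives.

A re-primed leading daughter should resist if its gap covers the site. One that never re-primed would resist too, though with 4 kb single-stranded it should largely separate from full-length duplex during purification. Excess DpnI could cut some hemimethylated product, but that would lower survival.

Then there's the lagging daughter. Its template is undamaged, so it can reach full length whenever the helicase carries on, even without re-priming. It could easily supply most of your purified label. We're assuming it all gets cut, but without ligase it has a discontinuity at every Okazaki junction. A native gel hides those, and a gap, flap or nick at the recognition site could impair cutting.

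How often would that happen? If fragments are a few hundred nucleotides long and the enzyme needs roughly ten intact base pairs, a few percent of molecules have a junction in the wrong place. Unfilled gaps would raise that. Not every nick will block cutting, but we're already in the range of 6%, and this background would also vanish without origin firing.

Could we just subtract an undamaged template's value? Not directly, because its full-length pool contains a larger share of readily cut leading daughters, which dilutes the background.

So the 6% is replication-dependent, cleavage-resistant label, and it could represent substantial re-priming or almost none. I wouldn't compare lesions with it yet. Run the resistant band once on an alkaline gel, where leading daughters should give a discrete origin-to-lesion strand plus longer restart products, and lagging daughters an Okazaki-sized smear. Until that separates their contributions, don't call the figure a re-primed share.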